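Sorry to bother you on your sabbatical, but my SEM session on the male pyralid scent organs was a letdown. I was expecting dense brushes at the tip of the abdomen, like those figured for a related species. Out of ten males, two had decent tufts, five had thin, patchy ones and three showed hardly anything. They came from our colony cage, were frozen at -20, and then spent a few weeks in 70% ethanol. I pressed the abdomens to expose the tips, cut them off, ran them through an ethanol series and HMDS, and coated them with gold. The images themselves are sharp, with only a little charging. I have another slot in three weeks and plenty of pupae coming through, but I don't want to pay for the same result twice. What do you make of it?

I suspect most of your males had lost their brushes before you froze them. Scent scales can be shed during courtship and mating or worn away with age, and a colony cage mixes males with very different histories. The two good ones suggest that the tufts exist and can survive your preparation.

Look at your existing images or stubs first, as the three likely causes leave different traces:

- Fields of empty sockets mean the scales were lost, most likely in the cage, so use young virgin males.
- Folded membrane or protruding hair tips mean incomplete eversion. Ethanol stiffens tissue, so evert the organs while fresh.
- Snapped shafts, or many long scales in the storage tubes, suggest handling damage. Use one vial per specimen and change the fluid without moving the tissue.

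For the next slot, sex the pupae and let males emerge in individual cups away from females. At one to two days old, freeze them just long enough to kill them and thaw immediately. Press gently towards the tip, or inflate the abdomen with a fine syringe, and tie it off with thread to hold the organs out. Photograph each now so you can trace any later loss.

Fix overnight in 70% ethanol, then give them about 15 minutes each in 80, 90 and 95%, three changes of absolute ethanol and two of HMDS, and dry them in the hood. Also air-dry a few fresh tips over silica gel as a fallback, since the membrane will shrivel but the scales keep well. Carbon paint at the base and coating from two angles should reduce the charging.

Before paying, compare five virgins with five cage males under the stereomicroscope. If only the virgins are consistently bushy, you have your answer. If they too are sparse when fully everted, with no bare sockets, your species may simply have smaller or more variable brushes than its relative.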